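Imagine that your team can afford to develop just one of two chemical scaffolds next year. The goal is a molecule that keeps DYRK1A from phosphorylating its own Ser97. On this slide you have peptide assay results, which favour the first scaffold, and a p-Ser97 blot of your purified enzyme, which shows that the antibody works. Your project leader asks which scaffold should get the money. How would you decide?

Compare both scaffolds on DYRK1A Y319E that you have expressed in E. coli at six degrees. Use a cold-shock vector, induce with 1 mM IPTG for 24 hours, and purify it cold.

Why go to that trouble? Ser97 gets its phosphate while the kinase folds. Your peptide assay watches finished enzyme, so it could make you discard the better scaffold. Stripping finished enzyme with phosphatase won't help, because the opportunity has passed. Cold holds the reaction back, but cold-made wild type gains no signal with ATP, seemingly because an activation-loop tyrosine must be phosphorylated first. Glutamate at 319 plays that part, as does aspartate. Try either at 321 and you get aggregates.

Once you have seen ATP raise the mutant's signal, preincubate it with each compound, give it 100 µM ATP for two hours at 37 °C, and blot. Subtract the no-ATP signal throughout, divide by vehicle, and compare fitted IC50 values. Since the mutant is probably an imperfect model, confirm your winner on wild type, adding compound before cell-free translation.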